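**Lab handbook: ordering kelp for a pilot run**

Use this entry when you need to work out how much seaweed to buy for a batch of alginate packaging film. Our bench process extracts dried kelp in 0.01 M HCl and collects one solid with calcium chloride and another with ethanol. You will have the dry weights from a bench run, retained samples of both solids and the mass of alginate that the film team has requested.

Base the order on alginate measured by sugar analysis.

1. Hydrolyse both washed solids and measure fucose, mannuronic acid and guluronic acid chromatographically. Calcium can miss alginate while collecting material richer in fucose than mannuronic acid.
2. Correct both acids' mass fractions for recovery of a known alginate, because hydrolysis causes losses. Multiply their sum by 0.907 and the solid's mass to obtain alginate.
3. Divide the requested mass by alginate recovered per kilogram of dry kelp. Using pellet weight could leave you severalfold short, possibly tenfold. That range is tentative, so analyse each lot.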